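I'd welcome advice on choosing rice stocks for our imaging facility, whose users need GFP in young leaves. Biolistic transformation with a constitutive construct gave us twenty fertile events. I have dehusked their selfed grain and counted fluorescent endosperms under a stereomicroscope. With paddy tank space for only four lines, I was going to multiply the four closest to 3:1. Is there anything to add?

Rank the lines on their seedlings before filling the tanks. Endosperm and embryo normally inherit the same inserts, but a constitutive promoter does not ensure that both express them. In bombarded wheat, endosperm overstates seedling expression by around ten percent, with the loss concentrated in certain events, a few of which give no glowing plants. Good Mendelian ratios do not screen these out. Those rates may not transfer to mature rice grain, so measure your own.

1. Cut about 40 bright grains and a dozen dark ones per event, giving both halves the same number.
2. Score the endosperm half, germinate the other, and examine its young leaves.
3. Tally the grains as positive in both tissues (a), endosperm only (b), seedling only (c), or neither (d).
4. Rank events by a/(a+b). With no mismatches among n bright grains, the 95% upper limit on failure is about 3/n, or 7.5% for 40.
5. Multiply plants with fluorescent leaves from the best four events, and inspect their offspring before distributing seed.

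PCR on dark seedlings will tell you whether they are silent carriers or lack the transgene.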